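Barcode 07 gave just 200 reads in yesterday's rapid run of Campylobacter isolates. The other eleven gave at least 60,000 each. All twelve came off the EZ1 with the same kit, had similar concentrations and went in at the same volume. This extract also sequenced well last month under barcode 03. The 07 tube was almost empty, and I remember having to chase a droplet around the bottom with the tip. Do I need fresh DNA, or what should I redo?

You don't need fresh DNA. Most likely that reaction received little or no barcode from the nearly empty tube. The rapid barcode reagent carries the transposase, so without it the DNA isn't tagged and can't take the sequencing adapter. Eleven good samples and this extract's previous success make an extraction problem unlikely.

Redo the barcoding from the same extract with a well filled tube of another barcode, ideally one not used yesterday. For the V14 kit, use about 200 ng of DNA with the barcode volume specified for your kit format. Spin the barcode down first, check that you can see liquid in the tip, and mix well. Incubate for two minutes at 30°C and two at 80°C, then do the bead cleanup and adapter addition as usual.

Adding it to your next batch is cheapest. If it's urgent, wash yesterday's flow cell and reload it, provided it has a few hundred pores left. For a single sample, set up three or four reactions and pool them so there is enough library. About 100 to 170 Mb gives 60 to 100 times coverage of Campylobacter, so a short run should do. Using a different barcode also keeps leftover reads from yesterday out of your assembly.

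Before repeating, check yesterday's unclassified reads and sample sheet. A sample's worth of reads under an unexpected barcode would point to a mix-up, and the data may already be there. Otherwise, go ahead and discard the 07 tube. Leave those 200 reads out, as some may be misassigned from other isolates.

If it fails again with a good barcode, remeasure the extract by Qubit and try a bead cleanup, and only then extract again.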